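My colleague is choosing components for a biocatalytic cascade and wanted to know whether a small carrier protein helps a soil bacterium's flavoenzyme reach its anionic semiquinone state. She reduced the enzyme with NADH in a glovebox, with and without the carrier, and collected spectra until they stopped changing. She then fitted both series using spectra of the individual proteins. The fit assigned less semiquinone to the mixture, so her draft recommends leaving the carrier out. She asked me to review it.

Accepting this fit could mean discarding a carrier that actually increases radical yield. A semiquinone may absorb less when its protein is bound, and references recorded on isolated proteins will then undercount it. This behavior is documented for just one pair, so her system needs its own test.

I would have her make the semiquinone first, adding dithionite anaerobically until absorbance at 377 nm peaks. She should then introduce the carrier at the cascade's concentration, with no extra reductant, and subtract the dilution-corrected separate spectra from the mixture's spectrum. A fast loss in the stopped flow points to binding, provided the carrier is not reduced and electron paramagnetic resonance (EPR) shows no loss of radical.

The recommendation itself should rest on EPR of matched frozen endpoints with and without carrier. She should calibrate double integrals against standards of known spin concentration, keeping all settings identical and nonsaturating, and allow for any resting enzyme signal. Anionic semiquinone is about 13–15 G wide, so much narrower lines should be excluded. These counts will settle yield, although they cannot give formation rates.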